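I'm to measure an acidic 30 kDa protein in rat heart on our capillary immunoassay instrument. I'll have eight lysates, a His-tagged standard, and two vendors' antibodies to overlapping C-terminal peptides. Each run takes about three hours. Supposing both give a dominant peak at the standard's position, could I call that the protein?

My two readouts would rest on nearly the same recognition step, and a shared step means shared mistakes. Eye scans can show the same false gap in slice after slice, because every slice misses light of altered polarization. My equivalent would be an abundant protein resembling both peptides, whose peak I'd confidently integrate.

So I couldn't name it yet. On gels, overlapping antibodies can probably share a strong off-target, and tags can inflate apparent size beyond their mass, so the target may be weaker and apparently smaller. I can only suspect this in capillaries. I'll get an N-terminal antibody and an untagged standard, then test every peak using verified knockdown in rat heart cells. The right peak should match the untagged standard and shrink with all three antibodies.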